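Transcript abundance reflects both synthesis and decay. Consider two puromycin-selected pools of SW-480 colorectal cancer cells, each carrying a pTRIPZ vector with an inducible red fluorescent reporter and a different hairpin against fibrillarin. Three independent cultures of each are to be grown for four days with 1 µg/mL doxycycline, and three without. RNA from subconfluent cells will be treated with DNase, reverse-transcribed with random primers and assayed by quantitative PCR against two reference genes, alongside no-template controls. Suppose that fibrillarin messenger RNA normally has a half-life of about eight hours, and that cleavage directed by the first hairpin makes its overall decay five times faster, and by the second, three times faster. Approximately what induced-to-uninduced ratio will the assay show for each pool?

Only the induced cultures receive doxycycline and make the reporter, so any effect of either on fibrillarin enters the ratio. Doxycycline can slow growth, and fibrillarin expression tracks growth, but at 1 µg/mL in subconfluent cells any shift should be small beside a threefold to fivefold change in decay. We can therefore treat synthesis as constant, making steady-state abundance inversely proportional to the decay rate. The half-lives fall from eight hours to about 1.6 and 2.7 hours, so four days is ample for the hairpins to accumulate and the message to settle. The induced-to-uninduced ratios will be about 0.20 for the first pool and 0.33 for the second.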